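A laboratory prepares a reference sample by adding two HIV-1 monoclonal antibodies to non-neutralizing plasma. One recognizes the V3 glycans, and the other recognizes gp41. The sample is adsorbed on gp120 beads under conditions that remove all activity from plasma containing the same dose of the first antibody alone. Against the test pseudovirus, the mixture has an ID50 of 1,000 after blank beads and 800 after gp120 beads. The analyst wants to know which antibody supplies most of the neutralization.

Assuming additive activities, control titer is V + G, the V3-glycan and gp41 contributions. If beads capture a fraction f of V, treated titer is (1 − f)V + G.

In patient plasma, f can be small even for N332 antibodies, so residual activity calls for single and double glycan knockouts across strains. Findings differ among laboratories, so check that locally.

Here, the single-antibody control establishes that f is essentially one. Ordinary subtraction therefore works: G is about 800 and V about 200. The gp41 antibody dominates against this virus, and knockouts are unnecessary.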